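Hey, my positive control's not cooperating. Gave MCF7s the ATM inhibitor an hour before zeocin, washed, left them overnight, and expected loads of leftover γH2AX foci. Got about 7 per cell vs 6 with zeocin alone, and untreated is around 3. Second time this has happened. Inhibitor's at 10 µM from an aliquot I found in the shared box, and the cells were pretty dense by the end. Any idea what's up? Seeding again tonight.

If the inhibitor came off with the wash, that's my bet. The usual ATM inhibitors are reversible, so the cells had all night to repair. Keep it on during the zeocin and add it back in the recovery medium.

Next I'd suspect the mystery aliquot. Use fresh stock and check which compound it is, as 10 µM suits KU-55933. The zeocin hit may also be too weak, especially in dense cultures. Seed tonight for 30 to 40% confluence at treatment, and try fresh, light-protected zeocin at your usual dose and three times that.

To separate these, compare zeocin alone, fresh inhibitor washed out, fresh inhibitor throughout and old inhibitor throughout, plus DMSO and inhibitor-only wells. Fix one set at the end of the pulse and another next morning. Early on, zeocin alone should give dozens of foci, and working inhibitor should suppress phospho-KAP1 S824 or phospho-CHK2 T68. Don't judge that by γH2AX, since DNA-PK also phosphorylates H2AX.

Even working ATM inhibition may give only a modest excess of dimmer foci, because most breaks are repaired without ATM. If you just need loads of leftover foci, a DNA-PK inhibitor such as NU7441 at 1 to 2 µM throughout is usually a better control, so seed an extra well for it.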